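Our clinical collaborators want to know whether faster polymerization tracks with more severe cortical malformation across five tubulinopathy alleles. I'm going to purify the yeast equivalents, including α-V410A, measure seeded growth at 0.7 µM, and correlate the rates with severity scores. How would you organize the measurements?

One concentration could lose your strongest assemblers, which can be active without giving usable growth there. Titrate each pure allele down to about 0.1 µM beside wild type, comparing fitted rate-versus-concentration slopes where ranges don't overlap.

V410A may fail throughout, going by anecdote, but grows when blended 1:1 with wild type. Try that for any allele lacking a range, without counting on success for the others. Match total tubulin to the wild-type reference, and confirm that the wild-type half alone doesn't grow. Correlate the pure-protein slopes with severity, and list blend results separately.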